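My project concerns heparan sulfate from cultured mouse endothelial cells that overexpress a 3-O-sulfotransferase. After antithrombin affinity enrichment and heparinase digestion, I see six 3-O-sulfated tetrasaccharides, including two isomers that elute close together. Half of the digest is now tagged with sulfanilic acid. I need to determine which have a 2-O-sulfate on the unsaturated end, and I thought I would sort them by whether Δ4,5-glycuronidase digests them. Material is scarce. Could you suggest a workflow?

Spend your material on Δ4,5 2-O-sulfatase first. Glycuronidase commonly fails on 3-O-sulfated tetrasaccharides whose terminal 2-position is unsubstituted, so your sorting could create false positives. Its preference for a 6-O-sulfated adjacent glucosamine is an added concern in heparan sulfate, which is generally less sulfated than heparin.

1. Keep the untagged half for spectroscopy.

2. Bring 100 µL of tagged digest to 300–500 µL with 5 mM sodium phosphate, pH 7.0. Incubate it at room temperature for 24 hours with 20 milliunits of the sulfatase by itself. Carry along an enzyme-free aliquot and, if possible, an authentic 2-O-sulfated tetrasaccharide.

3. Analyze the samples by LC-MS, monitoring 265 nm. Score a peak as positive if its depletion accompanies growth of a product lighter by 79.96 Da. Correct for ion-pairing adducts, and divide that difference by the charge to predict the m/z change. The product needs its own retention time to rule out in-source loss. Unaltered peaks are probably unsulfated at this site.

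4. Integrate all six peaks, since one may turn into another. Link each close isomer to its product through matching area changes, which is easiest with fractions enriched in one or the other. If conversion stops partway, consider a hidden isomer.

5. Collect diode-array spectra from the untagged half and from known compounds with and without the sulfate, keeping conditions identical. Positives should absorb maximally about 2 nm below the usual value near 232 nm.

6. Make a firm call only where enzyme and spectrum concur, and flag the rest as provisional. If sample remains, try glycuronidase separately. Cleavage favors a free 2-OH and hints at adjacent 6-O-sulfation. Lack of cleavage, even after desulfation, overturns nothing.

This workflow will not place the other sulfates or address saturated chain ends. Experience with it rests on heparin and Flavobacterium enzymes, often without NMR confirmation, so check any structure central to your project against a standard.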